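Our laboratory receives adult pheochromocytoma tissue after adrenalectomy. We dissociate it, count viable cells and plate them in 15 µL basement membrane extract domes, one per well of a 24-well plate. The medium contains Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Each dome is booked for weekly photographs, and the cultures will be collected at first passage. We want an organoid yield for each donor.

Image, feed and harvest the whole well. From about day 14, organoids can emerge outside the dome, formed by cells that have migrated out. Inside, cells form a web that contracts into a separate dense cluster at around four weeks. Working on the dome alone can miss the organoids and collect that cluster instead.

1. Take a 4× tile scan from wall to wall at plating and weekly, covering the floor and the dome's depth. Record the original dome outline so that you can assign locations later. Add 10× or 20× views wherever structures appear.
2. Before feeding, check whether outside organoids are attached or loose. Pipette gently from a clear spot and inspect the spent medium, because aspiration could remove your yield.
3. Count outside organoids, inside organoid-like structures and dense clusters separately. Use one size threshold for all donors, and exclude aggregates present at plating, since these did not arise in culture.
4. Divide organoids by viable cells plated, stating location and culture day. Leave out dense clusters, whose role is unknown.
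5. Keep slow cultures beyond six weeks, because first passage can take five to nine.
6. At harvest, save the medium and rinse organoids off the surrounding floor before dissolving the dome. This keeps the populations apart. Give dense clusters their own labelled tube, since similar markers make them hard to distinguish later.
7. Rescan the emptied well and compare recovery with the final count to reveal anything left behind.
8. Compare an aliquot with the original tissue for synaptophysin, chromogranin A, SOX10 and nestin, because counts do not establish identity. Expect weaker chromaffin markers and declining metanephrine secretion.

Evidence for this pattern is thin and comes from tumours without known germline variants. The handling steps are precautions, so let your own scans establish where growth occurs before narrowing the imaging area.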